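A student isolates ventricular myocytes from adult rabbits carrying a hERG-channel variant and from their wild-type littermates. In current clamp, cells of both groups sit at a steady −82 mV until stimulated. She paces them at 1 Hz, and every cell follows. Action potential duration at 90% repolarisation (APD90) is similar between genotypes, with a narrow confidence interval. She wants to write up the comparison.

**1. When can pacing conceal a difference in APD90?**

It can do so in cells that beat by themselves. Altered hERG gating may shift the voltage reached late in diastole, and a stimulus probably starts the beat before that shift develops. Although the mechanism is inferred, such cells warrant analysis of spontaneous duration, take-off potential and upstroke velocity. Fast pacing can also exclude cells whose long action potentials prevent them from following.

**2. Does either concern apply to her cells?**

Neither does. Both groups rest at the same steady voltage, so there is no diastolic drift for a stimulus to interrupt and no spontaneous beat to analyse. Every cell followed at 1 Hz, so none was selected out.

**3. How should she proceed?**

She should make the usual paced comparison. She averages at least ten consecutive steady beats per cell, accounts for cells sharing an animal, and reports the genotype difference with its confidence interval. She can conclude that the variant has little or no effect on APD90 under these conditions.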